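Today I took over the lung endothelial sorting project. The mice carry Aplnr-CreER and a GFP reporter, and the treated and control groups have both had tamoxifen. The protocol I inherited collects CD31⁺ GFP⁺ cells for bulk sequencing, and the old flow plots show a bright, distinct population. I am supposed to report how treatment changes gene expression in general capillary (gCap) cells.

My first decision is whether arterial or venous cells could change the answer, because this gate only enriches for gCap cells. In tissue, some 4% of the label is in arteries and veins, even big ones. Tiny vessels may escape that count, and I have no purity figure for the sort. Labeled venules also make Gpihbp1, so finding it proves little.

For a claim about gCap-enriched Aplnr-lineage endothelium, live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets would do. My claim concerns gCap cells themselves, and a shifting mixture could pass for regulation.

I'll therefore test a CD157⁻ Kit-high subgate, drawn against fluorescence-minus-one controls. It is unproven, so I'll compare it with the parent and the discards. Aplnr should persist while Slc6a2, Amigo2 and Gja5 drop, and I'll keep tightening until they plateau or cells run short.

I must also ask about age and injury. Old gCap cells can express Slc6a2 themselves, and activated ones may lose Kit. Without convincing separation, I'll keep the word "enriched" or move to single-cell sequencing.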